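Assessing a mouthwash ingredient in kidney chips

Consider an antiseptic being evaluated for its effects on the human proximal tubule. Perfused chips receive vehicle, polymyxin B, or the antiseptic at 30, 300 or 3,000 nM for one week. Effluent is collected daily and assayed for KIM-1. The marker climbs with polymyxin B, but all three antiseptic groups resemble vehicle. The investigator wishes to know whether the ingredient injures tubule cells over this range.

These data leave the question open. Cells must make and shed KIM-1 for it to appear in effluent, and polymyxin B shows only that one type of injury triggers this process. Another substance may kill cells yet produce no rise even at a tenfold higher concentration. Few examples are documented, so each compound needs its own check.

The essential step is to count deaths in every chip group. Deliver calcein AM (2 μM), ethidium homodimer-1 (4 μM) and Hoechst 33342 (50 μM) for 20 minutes at 5 μL/min, then hold at 37 °C for 10 minutes. Score three or more random regions per tubule and compute 100 × (nuclei − dead cells) / nuclei, giving one viability percentage per chip. Brief plate assays can understate the injury.

Next, establish delivery by LC–MS/MS of parent and metabolites in inlet medium, effluent and lysates, using a cell-free chip to estimate losses to the device.

Excess death means the marker missed an injury. A finding of no detectable injury requires negative direct measures and verified exposure, ideally across several donors.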